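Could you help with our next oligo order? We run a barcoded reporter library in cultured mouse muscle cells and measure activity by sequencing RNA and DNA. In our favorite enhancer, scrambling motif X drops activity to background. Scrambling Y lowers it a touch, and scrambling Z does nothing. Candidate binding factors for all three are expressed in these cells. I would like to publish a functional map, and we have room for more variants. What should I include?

Each barcode count reflects the net action of everything still bound to that enhancer copy. Scrambling X can therefore silence it either by removing activation or by releasing a repressor. Such a repressor's motif would look unimportant when scrambled alone, because X was already blocking it. Y and Z both fit that description.

1. Above all, order the XY and XZ double mutants, alongside the intact enhancer and the singles, with several barcodes each. Give priority to a partner whose factor represses elsewhere. Knocking down the X factor cannot settle this, as activity falls either way.

2. Check each scramble against overlapping predicted and footprinted sites. Destroying another repressor's site could give a misleading rescue.

3. Measure everything in one library. Divide RNA by DNA counts, normalize to shared reference constructs, and keep different culture conditions separate.

4. Compute Y's effect twice, as Y mutant minus intact and as XY minus X mutant. Repeat for Z.

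5. If the first difference is about zero or slightly negative and the second is clearly positive across replicates, map Y as repressive and X as blocking it, possibly while also activating. If both are positive, Y is an ordinary repressive element opposing activation through X. If neither double recovers, X is plausibly activating, though it could counter a repressor you have not tested. If a double drops out of the library, leave that pair unresolved.

6. Following rescue, overexpress the suspected repressor with all four variants and compare with control transfections. Repression should emerge without X and disappear in the double, although a variant already at background cannot fall further. A response that persists without the repressor's motif is probably indirect.

Do not make much of Y's small decrease, which may depend on your fragment boundaries. The evidence for this arrangement is narrow and its frequency unknown, so let your doubles decide. Label the map by motif until you have independently identified the proteins.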